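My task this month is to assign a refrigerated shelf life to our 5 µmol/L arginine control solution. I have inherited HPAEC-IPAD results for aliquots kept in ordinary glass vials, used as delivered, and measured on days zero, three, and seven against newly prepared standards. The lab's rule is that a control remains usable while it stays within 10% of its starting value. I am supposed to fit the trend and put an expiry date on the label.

Looking only for losses would mislead me. Unwashed glass adds signal under arginine's early peak, perhaps rising from 0.5 to 2.5 µmol/L over a cold week. That rise is about four times my tolerance and could conceal real decay. The size is uncertain, so I'll store pure water in identical vials and inject it on days zero, three, and seven. Each blank's apparent arginine, b, implies about 100 × b/5 percent bias. If b exceeds 0.25 µmol/L, I'll redo the series in polypropylene, standards included, and date the label for that container.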